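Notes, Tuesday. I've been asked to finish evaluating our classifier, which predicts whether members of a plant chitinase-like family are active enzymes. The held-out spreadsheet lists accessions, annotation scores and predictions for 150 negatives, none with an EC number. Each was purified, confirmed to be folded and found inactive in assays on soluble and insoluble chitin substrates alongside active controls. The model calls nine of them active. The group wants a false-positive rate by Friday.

Ordinarily I'd divide flagged negatives by all negatives, which can overstate the error when "negative" only means that nobody entered an EC number or reaction. Enzymes can hide in such a set, and I would need to grade their other annotations first. These proteins, though, were tested at the bench for the very activity we predict. Their labels don't depend on empty database fields, so the plain calculation stands. I'll report 9/150, or 6%, with a binomial confidence interval and the assay conditions, and treat the nine calls as model errors.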